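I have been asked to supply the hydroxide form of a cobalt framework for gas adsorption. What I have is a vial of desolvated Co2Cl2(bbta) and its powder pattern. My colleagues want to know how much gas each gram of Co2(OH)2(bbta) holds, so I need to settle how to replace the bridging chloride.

Everything in the vial counts toward that gram. The published KOH route can leave significant Co(OH)2, probably because concentrated hydroxide pulls cobalt off the linker. I need plenty of weak base instead.

I will soak the powder three times in fresh 1 M aqueous ammonia at room temperature, allowing 24 hours and 1 mL per mg each time. Hydroxide stays dilute but is continually replenished, and each change removes chloride. Results vary between laboratories, so after washing and activation I will check residual chlorine, diffraction and elemental composition.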